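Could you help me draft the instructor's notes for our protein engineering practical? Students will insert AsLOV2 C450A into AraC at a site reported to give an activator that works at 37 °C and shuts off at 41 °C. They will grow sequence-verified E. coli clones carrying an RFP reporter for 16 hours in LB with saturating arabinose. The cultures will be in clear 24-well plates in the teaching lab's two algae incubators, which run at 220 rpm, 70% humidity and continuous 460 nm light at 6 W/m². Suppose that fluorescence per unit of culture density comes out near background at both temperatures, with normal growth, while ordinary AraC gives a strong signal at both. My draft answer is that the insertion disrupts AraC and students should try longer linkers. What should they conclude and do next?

A disruptive insertion would explain the result, but the site reportedly gives a working activator, so the alternatives deserve examination first. Sequence verification excludes a cloning error. Normal growth argues against toxicity, and the strong signal with ordinary AraC shows that arabinose, aeration and RFP maturation are adequate and that reporter bleaching is not the cause. An incubator running warm could switch off the fusion, although the error would need to be substantial.

The ordinary AraC control cannot test anything acting specifically on the LOV domain, and these cultures sit in clear plates under continuous 460 nm light, which its flavin absorbs strongly. C450A is routinely treated as locked in the dark state because it cannot form the cysteine-flavin adduct. However, it still binds flavin. LOV domains lacking that cysteine can be photoreduced to the neutral semiquinone, which is protonated at the same flavin nitrogen as the adduct and can trigger similar conformational signalling. Sixteen hours of illumination in a reducing cytoplasm could therefore loosen the domain's terminal helices much as heating does, holding a correctly built switch off at both temperatures.

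Longer linkers could even disguise this. By uncoupling the domain from AraC, they might restore fluorescence while weakening the switch, apparently confirming the wrong diagnosis.

Students should conclude only that the fusion is inactive under these incubation conditions, and that disruption by the insertion has not been established. Next, they should regrow the same clones and the ordinary AraC control at both temperatures, in paired illuminated and foil-shielded plates with air exchange preserved. A thermometer in a water-filled well of each plate should confirm that shielding has not changed the temperature.

The expected result is that darkness restores fluorescence at 37 °C while 41 °C stays low. This is more likely than not, although photoreduction at this intensity is an inference for this fusion. Linker redesign becomes appropriate only if the shielded cultures also remain off at a verified 37 °C.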